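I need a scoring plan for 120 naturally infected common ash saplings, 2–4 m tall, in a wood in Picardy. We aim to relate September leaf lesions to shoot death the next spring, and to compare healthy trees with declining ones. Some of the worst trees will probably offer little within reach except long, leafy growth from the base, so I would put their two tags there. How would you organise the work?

Aim those tags at lower branches. On common ash saplings, shoots with more than 20 leaves, usually collar sprouts on badly damaged trees, have less leaf necrosis and far lower mortality by the next growing season. The support for this is a small comparison of unmatched shoots, but plan around it, because tagging basal growth could shrink the very contrast you want to measure.

1. Tag the terminal shoots of two reachable lower branches per sapling.
2. Class each tree as healthy or declining from its crown alone.
3. In September, count each shoot's total leaves, leaves with lesions and leaf scars.
4. After spring flush, record it as living or dead, or as missing if it was girdled below the annual shoot.
5. Set aside shoots above 20 leaves, taking that as your starting cutoff.

Run the lesion and tree health comparisons on the remaining shoots. Beside the results, state the exclusion and give the vigorous shoots' share of the data, their leaf necrosis and their mortality.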